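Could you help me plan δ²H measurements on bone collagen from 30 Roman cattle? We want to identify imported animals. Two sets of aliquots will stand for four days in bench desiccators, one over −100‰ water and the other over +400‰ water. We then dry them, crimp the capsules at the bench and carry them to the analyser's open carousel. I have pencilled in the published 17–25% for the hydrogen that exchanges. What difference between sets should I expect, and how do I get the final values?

Your planning figure is reasonable, and it predicts a difference of about 85–125‰ across your 500‰ water gap.

That figure misleads when collagen is equilibrated at 60°C for two hours in an evacuated autosampler and analysed without meeting air. About 6% is then a better expectation, possibly because moisture cannot re-adsorb. Your capsules are equilibrated in desiccators and handled in room air. This is an offline procedure, the kind from which most of the published range comes, so go ahead as usual.

1. Weigh two 0.3–0.4 mg aliquots of each collagen into silver capsules.
2. Put open keratin standards and caffeine, which has no exchangeable hydrogen, through the same treatment. Add sealed reference waters to each analytical run.
3. Equilibrate both sets for the same time at the same temperature. Keep drying and transfer times identical, and make the transfer brief, because room vapour begins to erase the label.
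4. Analyse both sets and calibrate their δ²H values against the reference waters.
5. Calculate each animal's exchangeable fraction as f = (δheavy aliquot − δlight aliquot) / (500α). State the value you use for α, the fractionation factor between exchangeable hydrogen and water.
6. For either aliquot, use its water to calculate δexchangeable = α(δwater + 1000) − 1000.
7. Use that aliquot's measured value, δtotal, to calculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). Compare the cattle using these values.

Judge the runs by the accuracy and repeatability of the standards. A fraction near 20% would be unremarkable with your handling and would not call for troubleshooting. Laboratories report mixed results and there is no agreed fraction for collagen, so try a few pairs before committing the whole collection. Use the published range for planning and your measured fractions for the corrections.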